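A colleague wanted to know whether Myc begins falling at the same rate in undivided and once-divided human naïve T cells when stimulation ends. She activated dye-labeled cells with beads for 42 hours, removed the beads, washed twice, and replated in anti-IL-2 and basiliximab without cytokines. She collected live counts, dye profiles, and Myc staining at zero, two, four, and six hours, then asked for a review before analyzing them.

Most people would gate on live cells, separate the generations, and compare Myc over time in the blocked cultures as they stand. That is the right analysis here.

Blockade without cytokines causes trouble when an experiment follows cells for several days to find their final division number. Deprived cells die over that period, leaving too few for a dependable plateau. In that setting, adding about 30 U/mL IL-2 together with both antibodies preserves naïve cells without extending division.

Her last harvest, however, is at six hours. The losses that build up over days will not have depleted these wells, and her question requires no late plateau. Supplementing would add a condition to validate without improving her answer. The antibodies are already doing the job she needs by limiting signals from secreted IL-2.

She should confirm viability from her counts as usual, subtract staining background, and express Myc in each generation relative to its starting level. She can then compare the slopes, bearing in mind that some cells will divide between harvests. The cultures do not need repeating.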